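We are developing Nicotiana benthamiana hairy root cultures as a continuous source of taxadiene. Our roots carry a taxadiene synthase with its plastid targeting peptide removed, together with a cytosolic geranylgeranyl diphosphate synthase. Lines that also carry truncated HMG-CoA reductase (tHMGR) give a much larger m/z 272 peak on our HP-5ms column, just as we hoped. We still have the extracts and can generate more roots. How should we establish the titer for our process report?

The larger signal comes from tHMGR lines, and you mention no roots carrying tHMGR without taxadiene synthase. In leaves of this species, tHMGR boosts an endogenous substance that shares m/z 272, 257, 122 and 107 with taxadiene and elutes only about 0.1 minute earlier. A cytosolic synthase could truly benefit from tHMGR, but your peak could contain both a real gain and this substance. Whether roots accumulate it is uncertain, so test yours.

Generate matched roots lacking only taxadiene synthase, plus empty-vector roots. Run their extracts and your existing ones in full scan. Look for m/z 218, 203, 175 and 147 in the synthase-free tHMGR roots and on the rising side of your product peak.

If the control is clear and the product matches authentic taxadiene throughout, calibrate as usual. If the substance appears, blend that control with extract from your line without tHMGR, and modify the chromatography until the two components separate. Calculate the titer from the taxadiene peak alone. A merged peak cannot support a titer, even after background subtraction.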